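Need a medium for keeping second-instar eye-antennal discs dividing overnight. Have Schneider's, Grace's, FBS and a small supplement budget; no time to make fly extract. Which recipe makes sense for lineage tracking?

I'd use Schneider's with 2% FBS, 0.5% penicillin/streptomycin and insulin, which needs no fly extract. Spend the budget on insulin, because serum alone won't sustain division. Published doses vary widely, from about 5 µg/ml to 1.25 mg/ml, with the high end used for long eye disc cultures. Try 10 µg/ml, 200 µg/ml and 1.25 mg/ml side by side, and check the pH, since insulin stocks are often acidic.

If divisions fade early, switch to Grace's with 5% FBS, antibiotics and 20 nM 20-hydroxyecdysone. It is cheap and works well for third-instar wing discs, though I'm less sure of it for discs as young as yours. Young wing discs can do better in it with about 8.3 ng/ml adenosine deaminase, which clears adenosine that can inhibit division. That may not carry over to eye discs, so if you try it, compare dishes with and without.

Dissect in medium and leave the discs attached to the brain and mouth hooks to limit damage. Mount them on a glass-bottom dish in a thin layer of 0.7% low-melting agarose, cooled to about 30°C, then add 1 ml of fresh medium and keep them humid at 25°C. Image a nuclear marker every 5 to 10 minutes at low power so you can assign daughters.

Before tracking, compare phospho-histone H3 staining in overnight and freshly dissected discs. Expect one or occasionally two divisions per cell, so for deeper lineages, induce clones in the larva first.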